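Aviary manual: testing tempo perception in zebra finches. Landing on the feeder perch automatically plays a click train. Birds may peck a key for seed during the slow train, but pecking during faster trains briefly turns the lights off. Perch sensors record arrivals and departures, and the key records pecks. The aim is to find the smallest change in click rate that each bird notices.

1. Graph perching times for slow trains. Momentary, peckless landings are probably unrelated to feeding, yet they count as false alarms and make discrimination look coarser.
2. If they form a separate peak, choose a time limit covering it before examining performance, to keep the choice impartial.
3. Exclude landings under that limit at every tempo, pecked or not, so all stimuli are treated equally. Keep longer peckless stays, which may be true refusals.
4. Calculate and publish thresholds from both the full and the trimmed records, because a bird may also take off on recognising a fast train.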